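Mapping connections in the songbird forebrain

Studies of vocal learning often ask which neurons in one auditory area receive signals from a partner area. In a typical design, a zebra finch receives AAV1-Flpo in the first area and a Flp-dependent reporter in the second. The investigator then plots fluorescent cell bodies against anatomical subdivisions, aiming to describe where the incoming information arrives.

Where areas connect reciprocally, AAV1 may travel either way, and projection size cannot settle which. In rats, AAV1-Flpo in external globus pallidus (7 × 10^12 vg/mL) apparently activates a striatal reporter mainly in recipients, despite the huge return pathway. Results vary between laboratories, so test each circuit.

Inject anterograde and conventional retrograde tracers at the source in comparison birds. Find subdivisions where their patterns differ, and calculate each label's fraction in the terminal-rich subdivision, using equal areas. Viral labeling that follows terminals supports transsynaptic spread, whereas matching the retrograde tracer suggests backward transport.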